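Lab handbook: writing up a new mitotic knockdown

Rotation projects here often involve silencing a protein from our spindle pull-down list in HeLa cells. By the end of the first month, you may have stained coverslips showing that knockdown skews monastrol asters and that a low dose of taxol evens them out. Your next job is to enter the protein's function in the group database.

1. Enter "affects spindle microtubule dynamics" and leave direction blank, because taxol-rescued skew can follow the loss of either a helper or an inhibitor of assembly.
2. Measure spindle recovery after cold treatment, since a lag in silenced cells points to a helper.
3. Test whether the pure protein builds and stabilises microtubules, because cellular effects can be indirect.
4. Fill in direction when steps 2 and 3 match, as aster shape cannot settle it.
5. Check that verdict against the traditional "inhibitor" reading. Experience elsewhere is mixed, so this warning may not fit every system.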